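The water level in a sink can't tell you how fast the tap is running unless you know about the drain.

Take H3.3, a histone whose abundance usually marks rapidly replaced stretches of chromatin. At certain boundaries in fly cells it is plentiful, yet direct labelling shows slower replacement than next door. Possibly those sites favour H3.3 and keep it a long time.

Now take a tagged protein directed into plant peroxisomes. You can barely find it in the purified organelles, so you suspect failed import. But the RNA it carries gets in efficiently. Perhaps the tag causes the protein to be degraded or sent back out.

A high level needn't mean fast traffic, then, nor a low level slow traffic.

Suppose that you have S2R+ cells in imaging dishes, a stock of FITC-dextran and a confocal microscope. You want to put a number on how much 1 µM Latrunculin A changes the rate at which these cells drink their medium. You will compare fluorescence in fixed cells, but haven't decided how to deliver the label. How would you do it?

Endocytosis is your tap, and fluid release is your drain. Untreated cells, as we suspect of those peroxisomes, keep less than they admit. If treated cells drain slowly, as the histone sites may, they will look like better drinkers than they are.

No analogy gives you the timing, so here are the facts. About 40% of loaded dextran leaves these cells in five minutes. Latrunculin A inhibits that exit, and so long pulses hide its reduction of entry by more than half. Give 1–2 mg/mL dextran for just one minute. In separate dishes, load untreated cells for two hours, wash, and follow the first five minutes of loss with and without drug. In both assays, add 30 mM ammonium chloride after fixation, so that acid-quenched FITC isn't counted as departed dextran.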